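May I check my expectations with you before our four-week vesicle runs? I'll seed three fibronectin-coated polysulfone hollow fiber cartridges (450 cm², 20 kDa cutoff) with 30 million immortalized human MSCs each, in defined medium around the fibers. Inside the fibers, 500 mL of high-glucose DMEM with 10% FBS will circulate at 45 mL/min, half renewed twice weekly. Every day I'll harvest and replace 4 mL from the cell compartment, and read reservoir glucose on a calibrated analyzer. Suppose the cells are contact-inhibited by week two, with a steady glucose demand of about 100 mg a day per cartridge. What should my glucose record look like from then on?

Could the membrane starve the cells while the reservoir looks fine? Glucose is 180 Da, far below the cutoff, and moving 100 mg daily across 450 cm² needs a gradient of only roughly a few hundredths of a gram per litre. So the reservoir represents their supply well.

Fresh medium with serum contains about 4.1 g/L. Your cells remove 0.2 g/L daily, or about 0.7 between feeds, and the harvest barely matters. Each half change restores half the deficit, so the peaks settle 0.7 below fresh medium.

Expect a stable sawtooth within a few feeds, falling linearly from roughly 3.4 to 2.7 g/L and rebounding at each renewal.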